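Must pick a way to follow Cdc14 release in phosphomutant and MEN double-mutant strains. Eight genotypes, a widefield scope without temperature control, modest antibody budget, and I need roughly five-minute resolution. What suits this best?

I would use synchronized, fixed time courses with Cdc14-GFP at its native locus and a red nucleolar marker such as Nop1-mCherry. Assuming your MEN alleles are temperature sensitive, a shaking water bath gives you the control the microscope lacks, and you need no antibodies.

- Arrest log-phase MATa cells at 23 to 25°C with alpha factor for 2.5 to 3 hours, using about 5 µg/ml for BAR1 or 50 ng/ml for bar1 strains. Shift to 37°C for the last 30 minutes, then wash and release into prewarmed medium.
- Sample 1 ml every five minutes from about 40 to 120 minutes, adjusting the window after a pilot with wild type.
- Fix immediately in 2 to 4% formaldehyde for about 10 minutes, wash in phosphate buffer with sorbitol, and keep cold and dark. Add DAPI and image within a day or two. Longer fixation dims the fluorescence.
- Take z-stacks at about 0.5 µm spacing and score 100 to 200 cells per point blind, as sequestered, partially released or fully released.
- Run four strains at a time, staggered by a minute, with wild type and the MEN single mutant in every batch. Aim for three repeats.

In a MEN mutant, FEAR release is brief, partial and mostly nuclear, so it is easily blurred by imperfect synchrony. Score release against anaphase stage as well as time, ideally by spindle length using Spc42-mCherry, whose dots are usually distinguishable from the nucleolus. The coefficient of variation of the Cdc14 signal gives a useful objective measure. Image every second sample initially to find the interval that matters.

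Check first that the tags do not change the growth limit of your double mutants. If your phosphomutant is net1-6cdk, use an untagged version, since a C-terminal Myc tag on it may turn suppression of MEN mutants into enhancement. That effect is not firmly established, so compare tagged and untagged double mutants by spotting if you need the tag.

If GFP is too dim or the fusion affects growth, use Cdc14-3HA immunofluorescence with anti-tubulin, which needs little antibody on multiwell slides. Live imaging is better for measuring release duration in individual cells, but for that you would need a borrowed heated stage or MEN alleles you can inactivate chemically, such as cdc15-as1.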